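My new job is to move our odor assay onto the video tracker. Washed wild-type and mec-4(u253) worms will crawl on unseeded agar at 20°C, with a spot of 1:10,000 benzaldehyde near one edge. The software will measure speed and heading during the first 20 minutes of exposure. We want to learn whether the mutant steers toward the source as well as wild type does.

I need to think about when the clock starts. On ordinary assay plates at this temperature, washed mec-4(u253) worms clump for about 15 minutes. If they do that in my arena, immediate odorant would put most of the recording inside the clumped period, and I could mistake a late departure for poor steering. The live image will tell me whether they are bunching here too.

For endpoint plate assays, it is workable to let all strains disperse for 15 minutes, add odorant, and add azide 5 minutes later. That has not been shown to improve the final index, which clumping may or may not change. Tracking is a different readout, so I will borrow the wait and verify on screen that the animals are separate. I have no use for azide, since I am measuring movement.

I will load both strains without odor, remove spare liquid, and watch for 15 minutes, lengthening the wait for both if clumps linger. Time zero will be the moment I add benzaldehyde.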